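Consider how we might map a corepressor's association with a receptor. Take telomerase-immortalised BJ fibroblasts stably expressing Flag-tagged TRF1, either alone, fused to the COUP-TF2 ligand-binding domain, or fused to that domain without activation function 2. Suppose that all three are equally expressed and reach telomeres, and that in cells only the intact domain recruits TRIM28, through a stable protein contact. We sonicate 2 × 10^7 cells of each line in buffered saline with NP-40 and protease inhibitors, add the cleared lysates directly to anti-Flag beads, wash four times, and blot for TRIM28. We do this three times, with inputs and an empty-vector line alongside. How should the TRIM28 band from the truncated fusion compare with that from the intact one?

Flag co-immunoprecipitation is most straightforward with soluble complexes, where sharing a bead implies a protein contact. It relies on the bait being extracted and on nothing else tethering it to the prey. Here both proteins associate with chromatin, so these assumptions need examining.

Extraction is the smaller concern. Saline with NP-40 alone can leave much chromatin-bound protein in the pellet, but sonication releases it. All three baits share the TRF1 anchor and should be recovered similarly, and a stable contact should survive this mild buffer.

Sonication does, however, leave DNA fragments, and there is no nuclease step. TRIM28 could therefore reach the beads on the same fragment as the bait. To erase the difference between the fusions, this route would have to deliver about as much TRIM28 as specific recruitment does. That is unlikely. TRF1 mainly retrieves telomeric repeats, which are a tiny fraction of the genome, and the truncated fusion does not recruit TRIM28 to them. Neither fusion carries the receptor's DNA-binding domain, which might otherwise retrieve its usual genomic sites. Any TRIM28 carried on resident telomeric chromatin or stray DNA should also appear with TRF1 alone, so that lane measures this background. Bridging could even strengthen the intact fusion's signal, since its telomeres carry recruited TRIM28. Nuclease treatment would help establish DNA independence, but it is not needed to predict this comparison.

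The TRIM28 band from the truncated fusion should be much weaker than that from the intact fusion, and either undetectable or close to the level with TRF1 alone. With comparable inputs and Flag recovery, this shows that the association requires activation function 2, although the blot alone would not prove direct binding.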